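What else has to happen before a test can say yes? For the usual score of vaccine injury in trout, tissues in the belly must stick together. A fish that reacts with only fluid or dark pigment is graded as nearly unharmed.

For a settling test of bacterial stickiness, drifting cells must find each other and sink in clumps. Cells that cohere only when pressed together look ordinary. Each test adds a hurdle, and loses the real cases that fail it.

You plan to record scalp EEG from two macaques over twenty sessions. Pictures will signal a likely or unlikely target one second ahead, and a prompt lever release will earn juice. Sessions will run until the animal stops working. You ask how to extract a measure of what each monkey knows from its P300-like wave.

Your wave may have a hurdle too. Knowledge stands where injury and stickiness stood, and readying the hand stands where adhesions and clumping did. A monkey full of juice might seem to have forgotten.

In humans who know the odds, the enhancement probably reflects using the cue on that trial. Even human results are mixed, so treat this as something to test in monkeys. Within each animal and training phase, pair likely- and unlikely-cue trials by release time, allowing 5, 10 and then 15 ms. Also set the quickest third of likely-cue trials against the slowest. Should pairing abolish the cue difference and speed reproduce it, describe the wave as cue use, and assess knowledge with separate choice trials.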